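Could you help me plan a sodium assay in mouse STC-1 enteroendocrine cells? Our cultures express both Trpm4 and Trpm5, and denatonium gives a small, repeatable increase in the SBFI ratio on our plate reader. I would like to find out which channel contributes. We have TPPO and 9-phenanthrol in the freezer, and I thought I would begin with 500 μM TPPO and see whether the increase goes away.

Make gene silencing your main test, because a response that survives TPPO could still depend on TRPM5. In human HGT-1 cells, your proposed dose mimics 3 mM caffeine in the SBFI assay and roughly doubles the response when added with it, yet TRPM5 knockdown removes most of caffeine's effect. Whether STC-1 cells share this behavior needs checking. Your 9-phenanthrol overlaps SBFI spectrally, and nicotine, another TRPM5 blocker, can depress the baseline.

1. Prepare separate Trpm4 and Trpm5 knockdowns, plus mock and non-targeting controls, and check the transcripts by qPCR.
2. Give each group vehicle or denatonium, with six wells per condition in four or more independent runs.
3. From the 30-minute ratios, take R(denatonium)/R(vehicle) − 1 as the response. The fraction lost is 1 − response(knockdown)/response(control), and a consistent loss implicates that channel.
4. Confirm that sodium-free buffer abolishes the rise.

To include TPPO, first titrate it alone. At a dose that leaves the baseline unchanged, compare combination minus TPPO with denatonium minus vehicle.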